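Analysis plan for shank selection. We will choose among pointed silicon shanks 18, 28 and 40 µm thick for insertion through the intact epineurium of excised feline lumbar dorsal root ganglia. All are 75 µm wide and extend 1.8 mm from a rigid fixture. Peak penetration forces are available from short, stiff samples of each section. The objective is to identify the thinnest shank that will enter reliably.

We will calculate buckling loads as π²EI/(KL)², with E = 169 GPa, I = width × thickness³/12, L = 1.8 mm and K = 2. This fixed-free baseline allows for tips skating and ganglia rolling. Assuming pinning (K = 0.7) would credit about eight times the capacity and could pass shanks that buckle.

The candidates carry approximately 5, 18 and 51 mN. We will select the thinnest that exceeds its own penetration force plus a separate allowance for scatter and fabrication tolerance. Because performance right at the limit is untested, filmed insertions will check the choice.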